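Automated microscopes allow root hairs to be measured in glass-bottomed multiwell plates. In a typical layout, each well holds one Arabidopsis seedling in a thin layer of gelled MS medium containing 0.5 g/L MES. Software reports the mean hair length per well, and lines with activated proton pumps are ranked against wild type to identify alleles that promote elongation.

Such rankings depend on buffer strength. An activated root can acidify its well until its own hairs stop growing prematurely, so an allele that favours elongation may score below wild type. The customary MES concentration does not prevent this.

Assign each genotype replicate wells of standard medium and of medium with 10 mM MES, both adjusted to pH 5.7. Scan seedlings of equal age, and fit length against genotype, buffer and their interaction. Lines that catch up with or overtake wild type in strongly buffered wells were probably limited by acid they released.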